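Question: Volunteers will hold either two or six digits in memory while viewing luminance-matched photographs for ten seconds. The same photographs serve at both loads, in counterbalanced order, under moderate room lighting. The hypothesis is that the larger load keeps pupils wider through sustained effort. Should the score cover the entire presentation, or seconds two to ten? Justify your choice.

Model answer: Omitting the start of a response hides any effect that fades before measurement begins. Bacteria in fish-tank water, for instance, can resemble those of untreated tanks soon after antibiotics stop, possibly through water exchange. In pupil work, such a delay loses the short constriction to motion illusions and can leave only the widening that follows.

For that error to arise, however, a passing response must be part of what is being asked. This hypothesis concerns only effort that is maintained, and a difference that vanished within two seconds would not support it.

The conventional late window is therefore right. Average diameter from two to ten seconds, subtract a baseline taken before the digits, and compare loads within each volunteer.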